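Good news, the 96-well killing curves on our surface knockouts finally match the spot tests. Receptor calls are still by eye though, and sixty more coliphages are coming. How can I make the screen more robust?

I'd replace the calls by eye with one score per phage and strain, and fix the thresholds using the phages you've already confirmed. Subtract the blank, integrate each growth curve, and calculate one minus the ratio of infected to uninfected area for that same strain. This corrects for slow growers such as deep rough mutants. Then divide by the phage's score on the parent. Use a fixed window that ends before resistant cells take over, often four to six hours.

As starting thresholds, call a relative score below 0.2 resistant, above 0.8 sensitive, and anything between intermediate. Leave phages that barely suppress the parent uncalled, because their ratios will be mostly noise, and use plating efficiency for those. Keep the plotted curves beside the scores so that delayed lysis stays visible.

Standardise the inputs next. Start exponential cultures at an OD600 of about 0.05, keep calcium and magnesium constant, and use freshly titred stocks at two MOIs, say 0.01 and 1. The low dose reveals partial defects, while the high dose picks up weak infection. Run three independent cultures on different days, with the parent, uninfected strains and blanks on every plate. Fill the edge wells with medium if evaporation is noticeable. Each run should include reference phages matched to your panel, such as T5 for FhuA, T6 for Tsx and lambda vir for LamB, which also catch strain mix-ups.

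Plaque-purify the newcomers two or three times, since a mixed stock can look like a phage that needs none of your receptors. If a pure phage kills every knockout, try double mutants or sequence resistant survivors. When both a porin and an LPS deletion protect, remember that deep core truncations also reduce porin levels. Confirm each new pattern with complementation and an adsorption assay on a representative phage.

Before the sixty arrive, have a colleague relabel a handful of known phages and check that the whole procedure calls them correctly blind.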